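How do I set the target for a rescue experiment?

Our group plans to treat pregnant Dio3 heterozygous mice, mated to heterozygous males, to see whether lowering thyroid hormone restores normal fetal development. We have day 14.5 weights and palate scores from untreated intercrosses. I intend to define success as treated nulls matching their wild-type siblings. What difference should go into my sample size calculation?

You need a normal baseline before choosing that number. Because Dio3 acts in the uterus and placenta, wild-type siblings can be stunted or malformed too, and matching them could falsely signal rescue.

Pilot untreated intercrosses concurrently with wild-type × wild-type matings, matching colony, age and parity. The gap to close is (null − wild-type sibling) + (wild-type sibling − fetus of wild-type parents). Calculate dam numbers from the fraction of that gap you hope to recover and the between-litter variance. Include both crosses in the treatment experiment, and judge rescue against vehicle-treated wild-type pregnancies.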